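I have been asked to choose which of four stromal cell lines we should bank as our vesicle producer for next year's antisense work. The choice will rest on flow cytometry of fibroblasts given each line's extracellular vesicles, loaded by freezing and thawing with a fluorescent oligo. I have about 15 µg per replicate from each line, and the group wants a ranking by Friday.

My ranking must reflect delivery. If I ultracentrifuge such tiny preps after loading, almost all their signal could vanish, and I might bank whichever line pellets best. I will therefore load equal vesicle amounts in DMEM and dose the fibroblasts with each complete mixture. Reference wells get oligo alone at the same final concentration, calculated from total input. Each line's score is its washed cells' fluorescence minus that reference. The loss is not widely documented, so I can test it on bead-captured vesicles, but no spin enters this comparison without demonstrated recovery.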